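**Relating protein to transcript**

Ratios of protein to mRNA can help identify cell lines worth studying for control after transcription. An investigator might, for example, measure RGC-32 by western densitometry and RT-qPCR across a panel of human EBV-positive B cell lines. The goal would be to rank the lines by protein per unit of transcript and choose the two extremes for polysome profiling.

The ranking depends on detecting small amounts of protein. Standard 4% SDS sample buffer can miss RGC-32 in latency I lines, giving them false ratios of zero. Supplementing it to 300 mM NaCl exposes their faint bands and strengthens latency III bands too, so lyse the entire panel this way. Divide each unsaturated, loading-corrected signal by that line's relative mRNA level. The ratios are comparative, since full protein recovery is unproven, and latency I values will remain low. Choose the highest and lowest lines from these salt-containing lysates for profiling.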